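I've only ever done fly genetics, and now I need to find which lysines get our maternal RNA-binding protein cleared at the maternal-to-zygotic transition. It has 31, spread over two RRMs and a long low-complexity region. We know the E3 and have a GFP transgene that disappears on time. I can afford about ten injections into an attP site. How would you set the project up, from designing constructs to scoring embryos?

I'd map in two rounds. Rank lysines by ubiquitination data from any tissue, or failing that, conservation and surface exposure. Have five constructs synthesized: wild type and four lysine-to-arginine mutants, covering all 31, the low-complexity region with linkers, and the best two or three candidates in each RRM. The low-complexity region is my bet, being accessible, and a block suits it because neighboring lysines often substitute for each other. Change the RRMs sparingly, since many substitutions in a folded domain can mask a stabilizing one, possibly by destabilizing the fold.

Keep your working tag and UTRs, and use one attP site. A stabilized protein could cause maternal-effect lethality, so use UASp with a maternal GAL4 driver, checking that wild type still clears on time.

Collect embryos for 30 minutes at 25°C, dechorionate and image every five minutes through gastrulation, staging with His2Av-RFP. Score 10 to 15 per genotype, subtracting nontransgenic autofluorescence and normalizing to each embryo's early signal. Compare starting brightness too: a dim mutant's disappearance tells you little, though normal brightness doesn't exclude masking. Confirm with anti-GFP blots of hourly collections, and include maternal E3 knockdown to show what full stabilization looks like.

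Spend the remaining five injections subdividing whichever set stabilizes and, if the lysine-free version persists, restoring candidates to it, since restored clearance suggests sufficiency. If only that version persists, go straight to regional add-backs. If everything disappears, lysines could still matter, so try single sites and small sets spanning regions. Also suspect GFP's lysines or the N terminus, and try a small lysine-free tag.

Before trusting a stable mutant, check that it localizes normally and still co-immunoprecipitates the E3. RRM substitutions can also disrupt folding or RNA binding.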